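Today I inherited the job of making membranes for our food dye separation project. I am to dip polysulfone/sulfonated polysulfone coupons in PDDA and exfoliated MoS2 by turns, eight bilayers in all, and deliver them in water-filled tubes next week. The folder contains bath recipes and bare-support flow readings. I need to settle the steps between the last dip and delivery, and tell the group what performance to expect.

I should rinse the coupons, dry them partway at 60 °C for 10 minutes, and only then fill the tubes. My instinct was to keep everything wet, but a film held only by charge may come away under water. Brief heating seems to seat it better. I will set a timer, because a fully dehydrated support would pass little water.

With free PDDA, I should warn the group that a third to a half of the permeability may go. I will ask about PDDA-functionalized reduced graphene oxide sized to match our MoS2, since it limits restacking and should roughly halve that penalty.

The adhesion evidence is only visual, so I want my own check. I will soak heated and unheated spares and watch for brown flakes or exposed support. I will also calculate volume/(area × time × pressure) for coated and bare pieces under both treatments, reading any extra loss in the coated ones as likely restacking. Fast flow cannot prove coverage, so I need steady-state polyethylene glycol rejection before storage and again at delivery.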